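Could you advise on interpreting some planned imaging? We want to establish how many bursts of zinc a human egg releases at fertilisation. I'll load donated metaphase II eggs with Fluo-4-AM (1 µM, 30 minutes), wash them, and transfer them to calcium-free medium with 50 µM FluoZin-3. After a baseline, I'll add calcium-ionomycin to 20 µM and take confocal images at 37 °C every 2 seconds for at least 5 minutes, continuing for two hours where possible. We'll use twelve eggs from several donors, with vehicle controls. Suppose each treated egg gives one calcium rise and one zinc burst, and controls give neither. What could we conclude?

Let's follow the egg. It takes up dye, is washed, and waits in calcium-free medium, still arrested at metaphase II. Then ionomycin floods its membranes and dumps its stored calcium. Zinc-loaded cortical granules fuse, and FluoZin-3 lights up outside.

What happens next? The ionophore keeps the stores leaky, and the bath offers little calcium for refilling beyond what came with the ionomycin salt. We therefore expect one calcium rise, and watching for two hours won't restore the egg's ability to pulse.

A fertilised egg experiences something different. Sperm delivers PLC-zeta, which drives repeated IP3-mediated calcium rises over hours, sustained by calcium entry. Each might release zinc, or the first might exhaust the supply. Our egg never receives a second trigger, so we can't distinguish those possibilities. That limitation is decisive, because our stimulus sets the count.

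We can conclude that ionomycin evokes one calcium rise with an accompanying zinc burst, but not that fertilisation produces only one. To count those, we need sperm, where permitted, or PLC-zeta cRNA as a surrogate, in calcium-containing medium. We would confirm oscillations and image zinc across them for several hours.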